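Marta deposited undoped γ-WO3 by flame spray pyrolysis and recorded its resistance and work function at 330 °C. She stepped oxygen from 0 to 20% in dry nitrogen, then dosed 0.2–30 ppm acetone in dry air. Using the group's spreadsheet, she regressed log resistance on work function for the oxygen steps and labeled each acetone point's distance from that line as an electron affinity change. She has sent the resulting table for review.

The table should wait until Marta has looked at the oxygen points themselves. A spreadsheet returns a slope even when the data reverse direction, as they can on flame-made, undoped γ-WO3. Her affinity shifts could then change size, or even sign, depending on which steps she included. The suspected cause, on limited evidence, is adsorbed O2 molecules moving the work function without a matching resistance change.

She should graph each signal against oxygen concentration and keep the regression only if both increase reversibly and ln R follows φ linearly. An SnO2 sample will show whether any irregularity comes from the instrument. A failed series belongs in the report with no line through it.

Her stronger analysis is likely to be a separate acetone fit, ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. This can be straight even when the oxygen plot is useless, and m close to one would support depletion-controlled transport without establishing constant affinity. If no reference survives, she should replace each table entry with a range, evaluating Δχ = Δφ − m_ref·kT·ln(R/R_air) over plausible reference slopes m_ref.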